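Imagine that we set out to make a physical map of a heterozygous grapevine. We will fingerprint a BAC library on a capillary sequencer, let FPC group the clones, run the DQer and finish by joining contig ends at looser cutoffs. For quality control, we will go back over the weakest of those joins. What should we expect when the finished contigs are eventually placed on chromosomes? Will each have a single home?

A fingerprint is a list of fragment sizes, and FPC groups clones whose lists agree more than chance would allow. Clones that fit the resulting band map poorly are marked Q. All the DQer does is try again at stricter cutoffs, so a false join with strong band sharing gets through.

Expect, then, that some contigs may have two homes. These chimeras form in the initial build and early DQing, before the joins we planned to review. Most withstand rebuilding at 1e-60, and most retain roughly a fifth or more Q clones.

Can we use that fraction to find them? Laboratories differ in what they see, so test it in your map. Take contigs with at least 20% Q clones, match them to low-Q contigs by size and anchor count, and compare chimera rates using markers or end sequences. If the first group is clearly worse, try inspecting in Q order. If not, screen widely. In both cases, cut only when at least two clones anchor to one chromosome and at least two others to a second.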